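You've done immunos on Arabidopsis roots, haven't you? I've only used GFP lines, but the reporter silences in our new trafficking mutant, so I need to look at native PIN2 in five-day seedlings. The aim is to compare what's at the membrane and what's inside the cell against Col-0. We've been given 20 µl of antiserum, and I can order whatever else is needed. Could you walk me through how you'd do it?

I haven't worked at a bench, but the standard whole-mount method suits this well.

1. Fix seedlings for an hour in 4% paraformaldehyde in MTSB (50 mM PIPES, 5 mM EGTA, 5 mM magnesium sulfate, pH 7), starting under vacuum.
2. Wash in buffer, then water. Dry onto adhesive slides and rehydrate.
3. Digest with 2% Driselase for 30 minutes at 37°C, then wash.
4. Permeabilise for an hour in 10% DMSO and 3% IGEPAL CA-630, then wash thoroughly.
5. Block for an hour in 3% BSA.
6. Add antiserum overnight at 4°C in a humid box, using the donor's dilution or testing 1:500 and 1:1,000. About 100 µl covers a slide.
7. Wash five times, add species-matched fluorescent secondary at 1:500 for three hours at 37°C, wash again and mount in antifade.

Aliquot the serum and pilot on Col-0 and a pin2 null. Expect shootward signal in the epidermis and rootward signal in young cortex. Patchy staining usually needs longer digestion, while disintegrating roots need less.

If Col-0 cell interiors look like the null, this stain could reveal accumulation there but not a loss. In that case, try tyramide amplification on parallel slides, quenching endogenous peroxidase and including null and no-primary controls. It is nonlinear and blurs endosomes, so keep unamplified slides for ratios.

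Process both genotypes together and image with identical, unsaturated confocal settings. Measure intracellular to membrane ratios blind in about ten roots per genotype across three experiments, treating roots as replicates. Fix straight from the light, since darkness sends PIN2 to the vacuole.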